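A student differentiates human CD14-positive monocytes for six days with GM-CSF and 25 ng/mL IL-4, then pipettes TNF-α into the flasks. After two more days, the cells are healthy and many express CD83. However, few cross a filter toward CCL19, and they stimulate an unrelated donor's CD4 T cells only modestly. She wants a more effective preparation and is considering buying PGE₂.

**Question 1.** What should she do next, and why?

**Answer.** She should wash away the IL-4 before adding TNF-α to her next batch. Although IL-4 drives differentiation, it works against maturation by TNF-α. Leaving it in can cut CCR7 to half or less and weakens both chemotaxis and T cell activation.

She should gather all the immature cells, including floaters, spin them down and pour off the spent medium. After two or three generous washes in RPMI without cytokines, they go into fresh RPMI supplemented with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α for 48 hours. They keep their viability and identity throughout. She should try this before deciding that she needs PGE₂.

**Question 2.** Could she instead replace most of the medium, or wait until the next morning to wash?

**Answer.** Neither shortcut is dependable. Replacing nine tenths of medium containing 25 ng/mL leaves 2.5 ng/mL, and even 1 ng/mL inhibits CCR7. Suppression also begins within eight hours, so it would be under way by morning. Switching to IL-13 fails because that cytokine suppresses the receptor too.

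**Question 3.** How can she tell whether the change worked, and what can she conclude?

**Answer.** Because donors respond differently, she should divide each donor's cells into immature, matured with IL-4, and matured without IL-4 groups. CD1a and DC-SIGN confirm identity. She needs CCR7 and CD25 beside CD83, since IL-4 encourages cells that carry CD83 without either partner. After withdrawal, around half may express both CCR7 and CD25.

For function, she should allow five hours of migration through 8 µm pores toward 500–1000 ng/mL CCL19 in RPMI with 1% human albumin. Each group's own medium-only count must be subtracted, as IL-4 can inflate it.

Her comparison matters because support comes from a single laboratory's work in serum. An improvement would establish neither superiority to PGE₂ nor a benefit in vivo.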